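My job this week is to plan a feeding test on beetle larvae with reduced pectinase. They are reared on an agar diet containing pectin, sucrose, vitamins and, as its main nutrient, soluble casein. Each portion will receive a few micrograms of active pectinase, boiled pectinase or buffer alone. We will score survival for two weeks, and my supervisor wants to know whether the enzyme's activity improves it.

Boiled enzyme can partly rescue larvae when their dietary protein is locked inside cells they cannot open, because the dose then serves as scarce food. These larvae already eat soluble casein in bulk, so a few more micrograms of protein should make no practical difference.

I will therefore keep the three groups and expect boiled enzyme to track buffer. I will size them for the smallest active-versus-control difference we care about, confirm that boiling destroys activity, and compare survival with a Cox model that accounts for rearing containers.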